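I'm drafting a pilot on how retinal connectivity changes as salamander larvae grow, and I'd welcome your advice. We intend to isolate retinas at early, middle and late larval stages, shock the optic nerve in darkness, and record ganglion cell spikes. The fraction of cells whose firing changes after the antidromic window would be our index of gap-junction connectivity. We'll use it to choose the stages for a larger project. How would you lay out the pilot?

Split your index in two and build a blocker comparison into every stage. Nerve shock can excite cells for tens of milliseconds and suppress them for hundreds. In salamander retina, the excitation generally persists under a gap-junction blocker that removes most suppression. A pooled index could therefore steer you toward stages that differ in something besides coupling. Excluding antidromically driven cells or showing that a bath shock is ineffective would not settle that.

First, standardize stimulation. Hold the end of about 5 mm of nerve by suction, and apply 100–200 bipolar pulses in the dark, 1–1.5 seconds apart, at 10–50 V and 0.02–0.5 ms.

Second, budget for low yield. Only cells firing spontaneously above 1 Hz should enter the analysis, and they will be a minority. For planning, assume that about one in three of them will be excited and one in five suppressed.

Third, count spikes between edges of 0, 10, 20, 40, 80, 160, 320 and 640 ms. Compare each rate with the 320 ms preceding the shock, using 10,000 bootstrap resamples at a Bonferroni-corrected 0.05. Log an increase in the first bin, which the artifact partly obscures, as antidromic.

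Fourth, and most important, follow the same cells into 100 µM meclofenamic acid at each stage. Where only suppression vanishes, keep excitation out of the coupling index. Calling it intrinsic would first take confirmed uncoupling and glutamate blockers, since residual coupling or chemical input could also sustain it. Where both vanish with antidromic spikes and resting activity intact, both are candidates for coupling. Where suppression survives, check the block by independent means before going further.

Fifth, use separate retinas to score both phases before and during 100 µM picrotoxin with 1 µM strychnine, which identifies dependence on inhibition.

Plot each phase against age, and choose your stages from the responses that the gap-junction blocker removes.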